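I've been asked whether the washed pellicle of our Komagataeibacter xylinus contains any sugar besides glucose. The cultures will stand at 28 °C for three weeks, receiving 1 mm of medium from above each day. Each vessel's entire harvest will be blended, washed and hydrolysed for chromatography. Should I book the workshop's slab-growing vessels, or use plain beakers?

I'll be pouring liquid over a floating layer that keeps getting heavier. Such a layer tends to go under, and the cells then build another at the surface. In beakers I should therefore expect a pile of unbonded sheets. If I needed one thick piece, I'd have to anchor the first pellicle in mesh of about 1 mm aperture, fixed at the starting liquid level.

But separation only does harm if the result depends on the pieces holding together. Everything here goes into a blender and then into acid. The chromatogram identifies the sugars released, and a liquid gap between two sheets doesn't change which sugars they are made of.

Plain beakers will do. I'll feed as planned, collect all the cellulose, however many sheets it comes in, and run the hydrolysate against sugar standards.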